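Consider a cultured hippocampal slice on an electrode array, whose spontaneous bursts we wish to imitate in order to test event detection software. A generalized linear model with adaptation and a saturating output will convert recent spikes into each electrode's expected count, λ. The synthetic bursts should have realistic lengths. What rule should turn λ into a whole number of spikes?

Bursts arise as spikes provoke further spikes, so sampling noise reenters the dynamics. Negative-binomial variance, λ + λ²/r for shape r, divided by Poisson variance, λ, gives 1 + λ/r. The excess therefore falls mainly inside bursts. In cortical culture models it curtails them: substituting Poisson draws gives frequent, extended bursts, and refitting under Poisson gives very few. For slices this remains uncertain, so before substituting, run one fit freely under both samplers, with identical burst detection, and see whether durations and intervals differ beyond the spread across several seeds. By default, fit and simulate negative-binomial counts, exporting the sampler and r.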